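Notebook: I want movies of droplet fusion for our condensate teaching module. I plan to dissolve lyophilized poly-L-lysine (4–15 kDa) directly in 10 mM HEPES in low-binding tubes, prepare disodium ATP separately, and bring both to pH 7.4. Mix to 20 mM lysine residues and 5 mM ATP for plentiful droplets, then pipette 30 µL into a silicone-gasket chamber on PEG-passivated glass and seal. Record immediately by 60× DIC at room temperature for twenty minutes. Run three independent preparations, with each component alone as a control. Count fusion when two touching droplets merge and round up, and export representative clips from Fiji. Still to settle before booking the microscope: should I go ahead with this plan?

Following a polylysine chain into the mixture, I first ask what charges it meets. There are 20 mM lysine residues and 5 mM ATP carrying roughly three to four negative charges each, so the system is near charge balance, which favours coacervation. Counterions and pH adjustment contribute salt, roughly a few tens of millimolar, which is unlikely to suppress droplets at these concentrations. Disodium ATP could overwhelm 10 mM HEPES, but both stocks are brought to pH 7.4 beforehand.

Within seconds, the chain should be inside a small droplet. Could that droplet harden before it is filmed? Short polylysine and a small nucleotide form weak, rapidly exchanging contacts, so I expect it to remain liquid. ATP hydrolysis should be negligible over twenty minutes at room temperature without an enzyme.

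Next comes the pipette. Some droplets will merge or shear during transfer, but they should round up again, leaving plenty to fuse. In the chamber they gradually settle, so a focal plane just above the glass should receive a continuing supply. On bare glass they could spread and stick, but PEG should keep them rounded and mobile. The seal limits evaporation, and DIC illumination should cause little heating in this transparent sample. Recording immediately catches the period when collisions are frequent.

Small droplets may merge faster than the camera can resolve the neck between them. That would matter for measuring relaxation times, but two droplets visibly becoming one sphere meets this teaching aim. Requiring rounding also separates fusion from mere sticking, while the single-component controls should reveal dust or undissolved material.

I would book the microscope and go ahead as planned. I am fairly confident that the droplets will still be liquid and fusing during the recording, and none of these risks looks large enough to justify a change.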